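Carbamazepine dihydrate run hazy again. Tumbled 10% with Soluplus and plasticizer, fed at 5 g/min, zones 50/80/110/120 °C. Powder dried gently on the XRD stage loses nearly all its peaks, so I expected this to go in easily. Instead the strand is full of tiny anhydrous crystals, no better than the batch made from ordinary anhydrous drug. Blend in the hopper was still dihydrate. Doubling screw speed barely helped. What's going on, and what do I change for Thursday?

Most likely the drug recrystallizes before the polymer can take it up. The dihydrate dehydrates at 40 to 80 °C, leaving the disorder you saw, then crystallizes near 85 to 90 °C while the Soluplus is still stiff. Faster screws cannot fix that order.

For Thursday, melt the polymer first:

1. Feed Soluplus and plasticizer at 4.5 g/min through two kneading blocks at 140 °C.
2. Set everything from a downstream drug port to the die at 60 °C. Check the melt, which runs hotter.
3. Meter dihydrate into that port at 0.58 g/min, giving 10% dry drug. Skip oven predrying, since anhydrous crystals seed recrystallization.
4. Put a 90° kneading block immediately after the port to mix the drug in while disordered, then long-pitch conveying elements. Start at 200 rpm, with about a minute from port to die.

Check torque on placebo first. Soluplus with 30% vitamin E succinate can run this cool, but other plasticizers need their own trial. Confirm the benefit against anhydrous drug by polarized microscopy.

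If crystals remain, stop and sample after the drug kneaders. Crystals there call for earlier, stronger mixing or lower loading. If it is amorphous there but crystalline in the strand, reduce the loading or, torque permitting, the plasticizer, and cool faster.

Trapped water can also favor crystallization. Heat some blend in open and sealed pans, and add a vent if only the sealed one shows anhydrous XRD peaks.

If haze persists, or you have no second feeder, take the mixing zones to 150 to 160 °C and check impurities.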